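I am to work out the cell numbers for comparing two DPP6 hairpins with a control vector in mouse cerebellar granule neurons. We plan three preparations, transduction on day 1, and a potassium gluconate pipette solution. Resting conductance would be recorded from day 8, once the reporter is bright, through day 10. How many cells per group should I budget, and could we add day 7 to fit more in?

Before I calculate anything, I need an effect size, and that depends on when I look. These dates come from the reporter, which is quick. Whenever a quick process sets the deadline, a slower one gets scored before it has finished and seems feeble or absent.

I remember this from cell division. MG132 arrests some human cells when added just as chromosomes part, but fly S2 cells escape on that schedule, probably through slow uptake. Given a head start, the drug works in them too.

My slow process is the conductance change. I would be buying precision on an understated difference, and might still reject a good hairpin. Adding day 7 goes the wrong way.

These neurons are still changing electrically at days 8–10, and DPP6 knockdown has a much bigger effect after they settle, around two weeks. That is one laboratory's qualitative observation, so I have no correction factor, and matched controls only remove drift. I'll reserve days 14–18, confirm that controls fire repetitively with stable resting potential and input resistance, and interleave all three groups. The first mature preparation will give me the variance for my calculation. If I need more cells, I'll add preparations.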